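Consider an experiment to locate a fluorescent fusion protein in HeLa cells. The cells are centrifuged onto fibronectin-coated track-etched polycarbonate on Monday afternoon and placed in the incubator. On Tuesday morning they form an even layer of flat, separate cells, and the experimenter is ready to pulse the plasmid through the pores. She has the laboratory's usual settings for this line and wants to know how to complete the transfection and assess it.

The choice of surface becomes a serious obstacle when suspended cells are spun down and pulsed within minutes. Under those conditions, INS-1 cells take up little plasmid on bare, PVP-coated or fibronectin-coated polycarbonate. A thin alumina layer helps greatly, probably by speeding adhesion and sealing.

These HeLa cells, however, have had all night to attach and have visibly spread. Fibronectin is an established surface for cells cultured on the membrane for hours, so the experimenter should keep it and follow the ordinary procedure.

1. Set aside one membrane of untreated cells and another to be pulsed without DNA. These separate the effects of the pulses from those of the plasmid.
2. Rinse gently with the usual pulsing buffer, keeping the cells covered. Do not detach them, as that would destroy the contact they have formed.
3. Rest the underside of the membrane on the plasmid solution, at the laboratory's normal concentration. Remove any bubbles, which would interrupt the current.
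4. Position the electrodes at their normal spacing, with the negative electrode on the DNA side so that the plasmid moves towards the cells. Apply the settings established for HeLa cells.
5. On a parallel membrane given labelled plasmid, wash away free DNA and measure uptake immediately. This distinguishes entry from subsequent expression.
6. Harvest the experimental and control cells, count them, and reseed a known number from each in dishes suitable for imaging.
7. At 48 hours, image the fusion protein and record both the expressing fraction and the absolute cell count. A viability stain alone overlooks cells that have floated off.

If numbers fall only in the samples given DNA, try a lower plasmid concentration, accepting that fewer cells may express it. Otherwise, the cells are ready for the localisation analysis, and no change of membrane is called for.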